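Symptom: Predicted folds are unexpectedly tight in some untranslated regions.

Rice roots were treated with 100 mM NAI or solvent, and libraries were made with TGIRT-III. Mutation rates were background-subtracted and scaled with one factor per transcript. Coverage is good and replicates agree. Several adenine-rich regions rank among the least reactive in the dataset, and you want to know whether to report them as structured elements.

Likely cause: With this reagent and enzyme, adenine can show the smallest rise in mutation rate, despite its strong response in other SHAPE protocols. A shared scaling factor then makes free adenines look paired. Support for this pattern is narrow, so confirm it locally.

Check: Retain positions with at least 1,000 reads in both libraries. Before scaling, plot cumulative distributions of treated and control rates by base. In each replicate, divide adenine's mean treated-minus-control rate by that of the other bases. Most importantly, compare the bases at accessible, unpaired sites in ribosomal RNA. Weak adenine signal at those sites implicates the assay.

Remedy: If paired and unpaired ribosomal adenines remain distinguishable, try normalizing each base separately. If they do not, remove adenine's folding constraints, since rescaling would magnify noise. Neither correction is validated, so keep one only if it improves agreement with the known ribosomal structure. Finally, compare 50-nucleotide windows with and without adenines, because averaging alone preserves composition bias. Report regions that stay unreactive both ways.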